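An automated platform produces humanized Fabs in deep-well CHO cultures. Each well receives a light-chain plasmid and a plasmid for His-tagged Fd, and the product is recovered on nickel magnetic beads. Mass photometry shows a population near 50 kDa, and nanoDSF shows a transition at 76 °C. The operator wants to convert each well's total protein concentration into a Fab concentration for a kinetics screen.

The conversion follows from what cells secrete and what each instrument detects.

Call the Fd chain H and the light chain L. Cells can release HL and LL. The chaperone BiP usually holds back H that lacks L, but certain sequences escape as stable, disulfide-linked HH, even during co-expression. Nickel beads select for H, so they recover both HL and HH.

Each chain weighs roughly 25 kDa, which puts both dimers in the same photometry peak. Their melting temperatures can also coincide. These readings can therefore stay the same whichever dimer predominates, and no Fab concentration can be derived from them.

Exact mass does depend on the partners. For a dimer with n disulfides:

M = M(first chain) + M(second chain) − 2n Da + modifications.

Evaluate this for HL, HH and LL, then look for each by non-reduced intact LC-MS. Everything below depends on this identification.

If only HL and HH occur, let f be the mole fraction of HH. An average molecule contains (1−f) + 2f = 1+f heavy chains and 1−f light chains. Their molar ratio is thus

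R = (1+f)/(1−f), which rearranges to f = (R−1)/(R+1).

Measure R by separating the reduced chains and calibrating the response of each. Then multiply the total molar protein concentration by 1−f to obtain Fab. For example, R = 2 would mean that only two thirds is Fab, although both chains are plainly present. The remainder should not be counted as antigen-binding material.

An H-only well, processed identically, tests susceptibility and can provide an HH standard, but cannot give f for another well. To lower f, try five times as much L plasmid as H plasmid, or mutate interface residues in heavy-chain CDR2 or CDR3. Capture through L should work in principle too. Confirm any remedy by intact mass and binding, and label untested wells as Fab, Fd homodimer or a mixture.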